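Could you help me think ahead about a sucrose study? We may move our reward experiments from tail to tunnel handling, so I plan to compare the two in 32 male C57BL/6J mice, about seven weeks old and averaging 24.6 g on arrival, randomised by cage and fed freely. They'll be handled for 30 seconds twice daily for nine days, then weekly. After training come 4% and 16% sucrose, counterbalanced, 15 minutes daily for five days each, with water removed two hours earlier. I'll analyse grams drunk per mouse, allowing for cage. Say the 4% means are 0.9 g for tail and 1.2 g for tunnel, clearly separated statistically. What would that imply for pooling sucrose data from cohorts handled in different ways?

The supposed difference is 0.3 g per session, meaning that tunnel-handled mice drink a third more, or tail-handled mice a quarter less. Because handling is randomised by cage and cage is allowed for in the analysis, the difference can be attributed to handling. The question is whether anything makes it misleading for pooling.

Body size is one candidate, since intake is expressed per mouse. To explain the gap through size alone, tunnel-handled mice would need to be roughly a third heavier, or about 8 g at the starting weight. Randomised, freely fed males of one strain and age are unlikely to diverge by more than a gram or so, and routine weighing will confirm this. Spillage is another candidate, but it would have to differ systematically by 0.3 g per session. With the same bottles and procedure in both groups, drips should mainly add a shared offset and some noise.

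Grams drunk also reflects more than liking. Thirst should contribute little after only two hours without water, equally imposed, but wariness after being picked up could reduce drinking in a 15-minute test. That would matter for a claim about anhedonia. It does not weaken the pooling argument, because intake shifts with handling whichever mechanism is responsible.

The result would therefore mean that tail-handled and tunnel-handled cohorts should not be pooled as interchangeable. A shift of this size could mimic or mask a treatment effect, and historical tail-handled controls would be unsuitable for new tunnel-handled animals. Handling should be standardised within each experiment, reported, and given a new baseline after the switch. Cohorts with their own concurrent controls can still be combined through within-cohort treatment effects, allowing for an interaction with handling. The 0.3 g should not serve as a universal correction, and the 16% data need their own comparison.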